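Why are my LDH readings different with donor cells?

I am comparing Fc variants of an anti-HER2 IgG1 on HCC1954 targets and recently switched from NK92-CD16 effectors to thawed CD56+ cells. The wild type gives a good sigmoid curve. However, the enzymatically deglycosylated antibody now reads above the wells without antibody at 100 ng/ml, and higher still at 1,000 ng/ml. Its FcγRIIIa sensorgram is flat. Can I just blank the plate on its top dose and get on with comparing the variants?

No, because that signal is probably real killing. Primary CD56+ cells can be about a hundred times more sensitive than NK92 cells, so they reveal activity that the line and a binding assay miss. A deglycosylated antibody can behave like wild type shifted about 200-fold rightward. Blanking on it could remove up to roughly 40% of your high-dose Fc-dependent killing and push low doses below zero.

Handle it as one more test antibody:

1. Rest the effectors overnight, then incubate about five per target for three hours. Keep using isolated cells, which are more consistent than unfractionated mononuclear cells.
2. Within each donor, give every antibody the same tenfold series from 0.0001 to 1,000 ng/ml. Drop uninformative low doses after a pilot.
3. Take effectors plus targets without antibody as the baseline. F(ab')2 fragments or CD16 blockade can test Fc dependence, and antibody on targets alone will reveal direct effects.
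4. Compute specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release). Subtract baseline lysis from every curve, including the deglycosylated one.
5. Confirm that wild type has both plateaus and that the control falls to baseline at low doses. It is silent only where it matches that baseline.
6. Fit four-parameter logistic curves and compare log EC50 differences and maximum lysis ratios within donors. For anything still rising, report top-dose lysis and the concentration shift at equal lysis, since its fitted parameters will be approximate.

Check your digest too. Many weak Fc contacts acting together on a coated cell might explain the killing, but that is unproven, and about 0.5% remaining glycosylated antibody would look similar.

These rough sizes rest on trastuzumab and one antigen-rich line, so measure your own. Keep the NK92 assay for variants with slightly improved binding, because primary cells may hide small gains.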